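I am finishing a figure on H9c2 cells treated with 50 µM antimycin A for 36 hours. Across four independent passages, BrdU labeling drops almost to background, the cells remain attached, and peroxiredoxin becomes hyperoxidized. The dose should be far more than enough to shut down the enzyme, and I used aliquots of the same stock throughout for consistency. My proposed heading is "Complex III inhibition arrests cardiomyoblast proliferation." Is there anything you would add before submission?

I would repeat the experiment with different antimycin lots before using that heading. Your passages replicate the cells, but you have sampled the drug only once. It is a mixture made by fermentation, and H9c2 cells that stop under one lot can grow almost normally under another. Both can hyperoxidize peroxiredoxin, and a generous dose may bring out effects beyond complex III.

Buy two more lot numbers, at least one from a different company. Put all three and vehicle into every run, at 50 µM and several lower doses, with shared serum. Check oxygen consumption early and at 36 hours. Alongside BrdU, count nuclei to obtain log2(final/initial) doublings, and stain with Annexin V/7-AAD. Plot each lot's difference from vehicle, then repeat in a second serum batch. Unusually strong ATF4, CHOP or HO-1 with your stock on a shared blot would be a warning, though not proof.

Keep the heading if all lots arrest at respiration-blocking doses, ideally backed by myxothiazol. If any blocks respiration throughout without stopping division, report the arrest as lot-dependent, with its cause unresolved.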